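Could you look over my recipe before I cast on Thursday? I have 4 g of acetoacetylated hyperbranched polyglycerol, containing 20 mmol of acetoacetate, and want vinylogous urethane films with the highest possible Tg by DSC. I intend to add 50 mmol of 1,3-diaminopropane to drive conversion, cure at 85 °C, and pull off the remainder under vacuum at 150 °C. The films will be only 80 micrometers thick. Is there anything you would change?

Cut the diamine to 10–12 mmol, which gives 1.0–1.2 amine groups per acetoacetate. Your present charge gives five, and is likely to lower Tg.

At that loading, many molecules react at just one end. You are relying on transamination to turn them into bridges as the excess evaporates. With this diamine, though, the loose end can apparently add to its own enamine and close a six-membered aminal. That site no longer connects chains, and neither your vacuum step nor a thin film can be counted on to recover it.

Before committing the batch, cast small portions at ratios of 1.0, 1.2, 1.6, 2.0 and 2.5 to find your maximum, noting both Tg and transition width. Compare their solvent swelling too, since nitrogen content can look correct despite lost crosslinks. The ring explanation is probable but unproven, so look in the stripped, amine-rich portions for infrared bands at 1739 and about 1238 cm⁻¹ without the ketone at 1714 cm⁻¹.

If you need a generous excess, use a long ether diamine. Its Tg should plateau, though probably at a lower temperature.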